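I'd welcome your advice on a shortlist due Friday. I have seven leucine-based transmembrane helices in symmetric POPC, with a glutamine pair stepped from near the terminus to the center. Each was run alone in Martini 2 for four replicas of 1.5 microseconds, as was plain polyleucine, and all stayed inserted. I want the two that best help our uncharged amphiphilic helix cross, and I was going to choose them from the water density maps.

Count lipid tails before choosing. Central glutamines lower the barrier by depleting core tails without wetting them, so your maps will undersell those designs.

Average the tail beads lying within 2.0 nm sideways of each helix and 0.5 nm of the midplane. Shortlist the two furthest below polyleucine. Break ties with water beads within 2.5 nm sideways and 2.0 nm of the midplane, and pick deeper pairs if replicas cannot distinguish them.

Labs report uneven success with this, so compute barriers for both picks and your wettest helix.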